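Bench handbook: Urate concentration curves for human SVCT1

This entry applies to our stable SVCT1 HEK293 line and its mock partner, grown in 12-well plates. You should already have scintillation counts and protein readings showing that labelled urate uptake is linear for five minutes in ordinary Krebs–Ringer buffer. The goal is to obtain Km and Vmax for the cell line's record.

1. Test 10 µM urate at pH 7.4 and pH 10 (20 mM CAPS, equal sodium), subtracting mock uptake from each. Expect similar five-minute values, with no deduction for dianion or alkaline stress, but check because replication is sparse.
2. If they match and monolayers remain intact, assay up to 1.5 mM at pH 10, since neutral buffer dissolves too little. Otherwise, report neutral clearance.
3. Fit rates to v = Vmax × S/(Km + S), treating a Km near 1.5 mM as approximate.
4. Record the pH, because matching tracer uptake establishes only similar Vmax/Km.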